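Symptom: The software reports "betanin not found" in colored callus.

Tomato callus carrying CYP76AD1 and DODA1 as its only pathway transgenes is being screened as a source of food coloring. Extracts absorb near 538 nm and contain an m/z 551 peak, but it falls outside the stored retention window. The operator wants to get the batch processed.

Keep the window unchanged, since widening it could count an isomer as betanin. Inject betanin and gomphrenin I standards, confirm that they separate, and compare retention times. Then co-inject each with the extract, looking for one enlarged, unsplit peak. Mass and absorbance cannot decide between them.

Without an added glucosyltransferase, host enzymes place the sugar. In Nicotiana benthamiana, expect mainly gomphrenin I, probably from glucosylation of betanidin at position 6 rather than 5. That evidence is sparse and may not extend to tomato, so leave the peak unnamed if neither standard matches.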